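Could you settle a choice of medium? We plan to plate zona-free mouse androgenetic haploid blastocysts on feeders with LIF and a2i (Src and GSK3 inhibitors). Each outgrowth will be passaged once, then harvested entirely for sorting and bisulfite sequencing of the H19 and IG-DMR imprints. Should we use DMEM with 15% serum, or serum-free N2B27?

Measuring an inherited mark in cultured cells raises the question of whether the medium preserves it. Conditions that get a culture started can let such marks fade over many divisions. Lines maintained in serum plus a2i gradually lose methylation at both your regions, probably because of the serum, which is why continuing lines move to N2B27 after one or two passages.

That loss needs prolonged culture, however, and your cells will be harvested before it becomes a concern. Serum-free plating, meanwhile, gives outgrowths that fail to passage.

Use the 15% serum medium, with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating, and keep it until harvest.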